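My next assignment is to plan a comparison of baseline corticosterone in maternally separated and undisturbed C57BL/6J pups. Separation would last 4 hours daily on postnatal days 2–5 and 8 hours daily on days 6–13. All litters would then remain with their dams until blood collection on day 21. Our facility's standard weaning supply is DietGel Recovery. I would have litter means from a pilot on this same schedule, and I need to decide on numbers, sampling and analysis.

Each reading will come from one pup, shaped by its rearing, its litter, the time of day and the handling just before collection. Since whole litters are assigned to a treatment, the litter is my experimental unit.

The gel gives me a moment's pause. When separated pups of this strain are weaned on day 14, a week on recovery gel alone leaves them underweight with raised corticosterone, whereas moistened chow keeps them near control values. In that design I would have to choose the food as part of the treatment. But our pups stay with their dams right up to sampling. They won't be weaned onto anything before I take blood, so the weaning supply has no bearing on my measurements. The ordinary design will do.

First, I'll take the group difference and the standard deviation (SD) of litter means from the pilot, which shares our rearing conditions. About 16 × (SD/difference)² litters per group gives 80% power at two-sided α = 0.05. I'll round up and allow for lost litters.

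Second, I'll randomly assign litters to separation or control before day 2, with the same housing, maternal food and cage changes in both groups.

Third, I'll carry out the separations at fixed hours through day 13, monitor the pups' health, and leave each litter with its mother afterward.

Fourth, on day 21 I'll collect blood within a narrow time window, alternating between groups and working quickly after disturbing each cage so that handling doesn't inflate the baseline. I'll record sex and weight too.

Fifth, I'll assay coded samples in duplicate, with both groups represented on every plate.

Finally, I'll calculate a mean for each litter, compare the groups with a two-sample t test, and report the difference with its confidence interval. I'll book the breeding for this two-group design.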